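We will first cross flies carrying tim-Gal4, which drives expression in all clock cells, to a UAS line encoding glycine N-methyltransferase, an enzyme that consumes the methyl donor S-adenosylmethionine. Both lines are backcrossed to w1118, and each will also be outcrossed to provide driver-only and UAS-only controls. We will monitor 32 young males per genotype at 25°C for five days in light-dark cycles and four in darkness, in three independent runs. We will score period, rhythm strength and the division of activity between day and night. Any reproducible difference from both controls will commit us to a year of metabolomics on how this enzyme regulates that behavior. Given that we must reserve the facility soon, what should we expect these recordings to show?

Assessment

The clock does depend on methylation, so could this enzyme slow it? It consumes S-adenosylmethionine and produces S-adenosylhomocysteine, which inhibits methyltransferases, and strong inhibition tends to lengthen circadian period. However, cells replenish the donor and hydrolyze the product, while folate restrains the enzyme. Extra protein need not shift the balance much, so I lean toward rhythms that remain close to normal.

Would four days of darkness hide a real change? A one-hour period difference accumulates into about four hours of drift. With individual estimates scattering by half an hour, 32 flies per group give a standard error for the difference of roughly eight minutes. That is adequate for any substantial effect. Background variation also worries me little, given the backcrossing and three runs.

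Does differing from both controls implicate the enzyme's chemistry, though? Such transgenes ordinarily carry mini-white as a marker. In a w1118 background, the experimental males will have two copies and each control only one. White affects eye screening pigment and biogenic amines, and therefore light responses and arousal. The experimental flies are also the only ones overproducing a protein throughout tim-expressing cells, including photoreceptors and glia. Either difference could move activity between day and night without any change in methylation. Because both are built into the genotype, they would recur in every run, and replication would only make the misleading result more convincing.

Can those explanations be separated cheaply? I need flies with the same driver, marker dose and burden of expression, but no connection to this enzyme. An inactive mutant would leave a shared phenotype ambiguous, because it might retain some activity or still bind folate and protein partners. Unrelated proteins such as β-galactosidase and luciferase avoid that problem and need only a few more crosses.

Would such bland proteins really change behavior? The design shows only that they could. Experiments with this driver, rather than any deduction, indicate that they can shift day and night activity while sparing period and rhythm strength. The evidence is narrow and the cause unsettled.

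I expect normal free-running rhythms, with fair confidence, and quite possibly a day-night shift that is not specific to the enzyme. I would record tim-Gal4 driving UAS-lacZ and UAS-luciferase in the same runs, matching background and marker dose and including their UAS-only controls. The reservation should stay provisional until the enzyme differs consistently from both unrelated proteins as well as its parental controls.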